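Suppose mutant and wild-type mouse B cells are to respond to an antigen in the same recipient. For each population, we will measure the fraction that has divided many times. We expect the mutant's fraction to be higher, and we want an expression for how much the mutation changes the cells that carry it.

Each reading depends on both a cell's genotype and its competitors. Let W and Rw be the means for wild-type littermate cells and reference cells sharing a host. Replacing the littermate cells with mutants changes that population's reading by a and the reference reading by b:

M = W + a, and Rm = Rw + b.

The observed gap is therefore M − Rm = (W − Rw) + a − b.

Subtracting the control gap leaves a − b. Equating this with a assumes that b is zero. With HVEM-deficient competitors that assumption fails, since reduced wild-type division can supply most of the gap. For another gene, b has to be checked.

Both terms can be recovered by running the two mixes in parallel: a = M − W, and b = Rm − Rw. This step assumes comparable hosts, so match the reference preparation, allotypes, ratio, dose and immunization. Both contrasts run between animals, so divide the mice about equally.

Report a, b and a − b with mouse-level confidence intervals, blocking by experiment, and use a as the mutant's change under competition.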